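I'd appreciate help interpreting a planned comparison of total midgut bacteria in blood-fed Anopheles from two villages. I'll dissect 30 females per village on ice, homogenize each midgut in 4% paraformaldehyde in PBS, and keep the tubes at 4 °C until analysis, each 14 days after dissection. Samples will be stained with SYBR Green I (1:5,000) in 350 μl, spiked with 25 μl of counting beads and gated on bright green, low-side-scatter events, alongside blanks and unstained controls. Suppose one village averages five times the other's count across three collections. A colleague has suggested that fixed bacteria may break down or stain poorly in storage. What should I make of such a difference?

Your bacteria go from a chilled gut straight into fixative, which stops growth and digestion and holds their DNA inside them. Some may clump, stick to the tube or dim over 14 days, but both villages get the same time and temperature. For storage to create your result, one village's samples would have to lose 80% of their countable cells beyond any shared loss. Even with different species present, that is unlikely in fixed, refrigerated material.

At staining, SYBR Green also labels mosquito and blood cell DNA, which blanks and unstained controls won't reveal. Intact nuclei should fall outside your low-scatter gate, and mitochondria should mostly be dim. Remaining debris would tend to shrink the ratio if the meals are comparable. The beads then correct for the volume analysed.

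Bacterial numbers can also change severalfold during digestion, but feeding time would have to differ systematically between villages in all three collections, which is unlikely with comparable collection schedules.

I would read the fivefold difference as a real difference in midgut bacterial load, without yet assigning a cause. Record blood meal stage and check that the bright population sits clear of the gate boundary in both villages. Your storage plan can stay as it is.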